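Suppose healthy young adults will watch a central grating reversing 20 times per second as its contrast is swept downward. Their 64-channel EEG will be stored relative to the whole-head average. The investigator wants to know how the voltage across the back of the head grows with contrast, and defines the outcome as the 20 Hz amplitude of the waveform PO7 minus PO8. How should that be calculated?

Start with what an EEG channel contains. If the potential at electrode i is Vᵢ(t) and the reference is R(t), the stored signal is Xᵢ(t) = Vᵢ(t) − R(t).

A single channel therefore carries whatever signal and noise are in R. This matters when sweep thresholds are read from one electrode's z-scores. For these observers and stimuli, setting R to the mean of O1, O2, Oz, POz and Iz yields higher z-scores and better within-session repeatability than the whole-head average.

Here, however, the outcome is a difference between two waveforms:

D(t) = [V_PO7(t) − R(t)] − [V_PO8(t) − R(t)] = V_PO7(t) − V_PO8(t).

R disappears at every sample, so no common reference can alter D, its spectrum or its noise. The cancellation requires subtracting the waveforms before taking amplitudes, which is just what the investigator's definition specifies.

Keep the stored whole-head average. Form PO7 minus PO8, average its one-second epochs within each contrast step, and plot the Fourier amplitude at 20 Hz against contrast.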